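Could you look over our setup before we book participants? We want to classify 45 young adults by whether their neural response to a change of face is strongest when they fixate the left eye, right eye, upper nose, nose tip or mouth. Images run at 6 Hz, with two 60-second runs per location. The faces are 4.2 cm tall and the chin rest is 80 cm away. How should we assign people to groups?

The natural first move is to label people by the locations where they reach significance. With your display, those labels could largely reflect noise. Your faces span 3°, which weakens the identity response until only about a seventh of adults pass everywhere, without evidently evening out the locations.

First, make the faces at least 9.4 cm tall, or 6.7°. Detection flattens out there, and roughly two thirds should pass at all five locations.

Next, test each person's summed occipitotemporal identity harmonics using z = (target amplitude − mean of neighboring bins)/their standard deviation. Compare locations only if most people exceed 1.64 throughout.

Then take each person's five baseline-corrected amplitudes and find their median and median absolute deviation (MAD). Assign a preference only where an amplitude exceeds the median + 2.5 × 1.4826 × MAD, and confirm it in a second session. Many people will have none.

Should you later need one location for everybody, just below the nasion is a fair compromise, although support for it is still limited.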